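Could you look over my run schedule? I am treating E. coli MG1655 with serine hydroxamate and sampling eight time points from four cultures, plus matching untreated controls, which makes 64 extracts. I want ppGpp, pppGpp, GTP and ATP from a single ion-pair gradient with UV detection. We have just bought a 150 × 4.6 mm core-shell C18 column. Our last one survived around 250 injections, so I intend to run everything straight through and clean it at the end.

Break the queue into blocks of 20–25 injections, with an EDTA wash between them. Otherwise ppGpp may start splitting around injection 30–50, making your later samples read low. Accumulated divalent metals are the probable, though unproven, cause.

1. Before starting, verify pH 8 tolerance and record a ppGpp standard's area, width and symmetry. Repeat that standard every ten injections, and shorten the blocks if it deteriorates.
2. Between blocks, run 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and immediately 30 mL of 5% acetonitrile to prevent precipitation. Finish with your organic wash and ion-pair re-equilibration.
3. Try a spare extract spiked with realistic amounts of ppGpp and pppGpp before committing the rest. Even with washing, you may see neither pppGpp nor the ppGpp in your controls.
4. If that test fails, measure both on a strong anion-exchange column (5 µm, 150 × 4.6 mm) at 252 nm, using 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile at 1.5 mL/min. ATP and GTP can stay on C18.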